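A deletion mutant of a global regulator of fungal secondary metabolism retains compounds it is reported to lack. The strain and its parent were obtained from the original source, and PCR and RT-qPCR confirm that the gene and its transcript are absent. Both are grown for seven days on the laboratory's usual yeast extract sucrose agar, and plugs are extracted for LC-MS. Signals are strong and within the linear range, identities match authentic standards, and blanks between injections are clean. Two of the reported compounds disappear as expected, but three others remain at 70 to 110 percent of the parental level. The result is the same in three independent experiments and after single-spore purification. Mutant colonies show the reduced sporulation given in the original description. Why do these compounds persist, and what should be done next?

Most likely, the medium is bypassing the regulator for these three compounds. Your controls make a strain or analytical problem unlikely, and yeast extract sucrose (YES) agar strongly promotes secondary metabolism, which can hide a regulatory defect. In Aspergillus niger, asperrubrol, atromentin and JBIR86 require LaeA on Czapek yeast autolysate (CYA) agar but are made without it on YES. The mechanism is unknown, and other fungi or regulators need testing individually.

Compare your method with the original report, then grow both strains side by side on YES, on the leaner CYA and under the exact published conditions, with at least three replicates. Match the inoculum, temperature, light, culture format and yeast extract brand. Sample at about days three, five, seven and ten, normalizing to biomass.

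- If the mutant loses the compounds on CYA or under the published conditions while the parent still makes them, the regulation is conditional. Use that medium for the comparison. To find the cause, change one factor at a time, starting with carbon and nitrogen sources.
- If the mutant lags and then catches up, the deletion delays production and day seven hides it.
- If they persist throughout, check whether the original claim rested on a less sensitive method, such as TLC, or on transcripts alone. Ask the authors for their medium or extracts.

Include an extract of uninoculated agar, since injection blanks cannot reveal compounds from the medium, and pool plugs from matched colony positions. RT-qPCR of each cluster's core gene and a complemented strain would confirm any conditional effect. Until then, report the compounds as retained on this medium at seven days.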